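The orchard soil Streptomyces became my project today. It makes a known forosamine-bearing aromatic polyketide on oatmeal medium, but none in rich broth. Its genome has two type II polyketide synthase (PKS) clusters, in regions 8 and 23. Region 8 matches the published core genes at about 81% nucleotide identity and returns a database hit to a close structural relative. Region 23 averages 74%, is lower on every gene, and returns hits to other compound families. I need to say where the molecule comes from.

Region 8 looks persuasive, but moderate core identity mainly records descent. Neither the lower scores nor the absent hit to a relative excludes region 23.

Forosamine gives me something more specific to seek. I'll search the entire genome by tblastn with the spinosyn proteins SpnO, SpnN, SpnQ, SpnR and SpnS. I want all five together, with a glycosyltransferase nearby. Scattered weak hits won't count.

If they lie in region 23 and its minimal PKS is complete, I'll propose that region 23 makes both backbone and sugar. Keeping region 8 as the backbone supplier would add a second cluster just to rescue a ranking. Only a missing function or an experiment would justify that.

The clue rests on little evidence and hasn't worked uniformly elsewhere, so I'll test it. I'll measure both regions' transcripts in both media, delete the chain length factor that tracks production, and check for loss and restoration on complementation. I'll also follow N-acetylcysteine adducts at the parent mass plus 163.03 or 161.01 Da, without requiring their genes to lie in the cluster.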